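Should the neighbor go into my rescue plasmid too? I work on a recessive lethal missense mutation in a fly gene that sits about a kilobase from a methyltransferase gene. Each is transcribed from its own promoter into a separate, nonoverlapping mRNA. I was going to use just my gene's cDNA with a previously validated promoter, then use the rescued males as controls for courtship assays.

Your gene's cDNA is enough. Including a partner matters when both proteins are translated from one message, because a point mutation can then deplete both and leave a single-gene rescue alive but impaired. Your genes make separate mRNAs, so the mutant message does not supply the methyltransferase, and proximity alone is no reason to add it. Make the construct as planned, cross it into the mutant, and score survival and morphology in all emerging adults. Then confirm that rescued males court like background-matched wild type, including an insertion-site control.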